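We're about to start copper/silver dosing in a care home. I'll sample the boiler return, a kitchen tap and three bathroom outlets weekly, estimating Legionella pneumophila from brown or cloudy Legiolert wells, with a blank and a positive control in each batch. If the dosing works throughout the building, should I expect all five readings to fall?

You're relying on appearance alone to identify something in five separate habitats. Such rules break down where another population looks the same. In certain reporter mice, brightness separates two immune cell types in health, yet confuses them in a Listeria-infected spleen.

In your trays, other bacteria can turn wells brown or cloudy, and neither control tells you what grew. An outlet harbouring them could stay high and make successful dosing look like failure.

So not necessarily. False positives can saturate one outlet's trays repeatedly while the return reads truthfully. Before disposal, have random large and small positive wells from every tray sampled under BSL-2 containment for species-specific PCR. If some fail, test the rest and recalculate, or report the tray as unquantifiable. Judge dosing only on confirmed results, since false positives don't prove Legionella absent either.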